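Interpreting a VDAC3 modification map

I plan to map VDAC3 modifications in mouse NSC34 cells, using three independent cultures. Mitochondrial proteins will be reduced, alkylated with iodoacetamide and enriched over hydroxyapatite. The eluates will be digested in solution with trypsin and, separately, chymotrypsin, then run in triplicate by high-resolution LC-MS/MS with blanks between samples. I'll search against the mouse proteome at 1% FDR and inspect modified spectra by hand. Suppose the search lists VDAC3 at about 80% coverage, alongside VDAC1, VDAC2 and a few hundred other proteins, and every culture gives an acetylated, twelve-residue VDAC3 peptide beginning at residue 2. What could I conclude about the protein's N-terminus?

Bottom-up mass spectrometry identifies peptides from their masses and fragment ions, then assigns them to proteins by sequence. Trypsin cuts after lysine or arginine, and chymotrypsin mainly after large hydrophobic residues. A peptide beginning at residue 2 could reflect cleavage after the initiator methionine, but an acetyl group on its alpha-amino group indicates that this end was already exposed and modified before digestion. Nothing in your preparation is an acetylating reagent.

Because VDAC1 and VDAC2 are in the same eluate, it is reasonable to ask whether the peptide could belong to one of them. That would require the same sequence, or one indistinguishable by fragmentation. The isoforms do share some stretches, but their extreme N-termini differ. VDAC3 has cysteine at position 2, the corresponding VDAC1 sequence starts with alanine, and VDAC2 carries an N-terminal extension. A peptide covering this region is therefore specific to VDAC3, and high-resolution spectra searched against the whole mouse proteome will readily distinguish it. The other isoforms do not weaken the assignment.

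Your planned manual inspection should show the 42.011 Da addition on the earliest b ions, with the y ions lacking it. That places the acetyl group at the N-terminus and excludes the internal lysine. Accurate mass also separates it from trimethylation, at 42.047 Da. Cys2 can carry a carbamidomethyl group on its side chain at the same time, since iodoacetamide modifies the thiol.

You can conclude that NSC34 cells contain VDAC3 whose initiator methionine has been removed and whose new first residue, Cys2, is N-terminally acetylated. This fits ordinary co-translational processing, in which methionine aminopeptidase acts when the second residue is small and an N-terminal acetyltransferase then caps it. Detection alone does not give the fraction of molecules modified, but finding the peptide in all three cultures establishes this as a reproducible mature form of the protein.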